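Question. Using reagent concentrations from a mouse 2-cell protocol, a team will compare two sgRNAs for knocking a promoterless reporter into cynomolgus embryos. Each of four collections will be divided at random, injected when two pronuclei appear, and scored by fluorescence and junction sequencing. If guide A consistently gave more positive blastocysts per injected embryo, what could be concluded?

Model answer. Differences in egg quality between females are no objection, since every collection supplies both groups.

The protocol's origin invites more thought, because a stage that suits one species may handicap another. The mouse 2-cell benefit appears to reverse in cynomolgus, where knock-in declines from zygote to two cells to four, for no established reason. That is why monkey work starts with zygotes and seeks additional gains through CasRx knockdown of POLQ.

To suffer this handicap, though, embryos must be injected after cleavage. Embryos with two pronuclei are zygotes, so the team has borrowed the concentrations without the timing. It can conclude that A is the better guide under these conditions, and use it on the same schedule.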